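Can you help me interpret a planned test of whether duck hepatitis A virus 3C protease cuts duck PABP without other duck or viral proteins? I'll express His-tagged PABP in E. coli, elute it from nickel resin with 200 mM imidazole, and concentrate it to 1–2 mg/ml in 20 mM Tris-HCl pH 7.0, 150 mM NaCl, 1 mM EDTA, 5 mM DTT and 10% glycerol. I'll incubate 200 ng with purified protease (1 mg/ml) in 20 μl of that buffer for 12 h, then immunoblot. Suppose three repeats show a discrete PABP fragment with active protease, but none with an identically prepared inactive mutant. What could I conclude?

Let's follow a PABP molecule through the experiment. It is made in E. coli, so it never meets another duck protein. It leaves the nickel resin in 200 mM imidazole, and we might wonder whether enough travels with it to affect the protease. At 1–2 mg/ml, our 200 ng is only 0.1–0.2 μl of stock in a 20 μl reaction. Even with no removal during buffer exchange, we would have just 1–2 mM imidazole, which is very unlikely to matter. Any arriving with the protease also arrives with the identically prepared mutant. It might alter the rate, but it would not create a discrete fragment in only one tube.

Next, our molecule sits for twelve hours at neutral pH in salt and glycerol. DTT helps keep the protease's catalytic cysteine reduced, and EDTA does no harm because 3C needs no metal. Could a contaminating bacterial protease clip PABP's flexible linker during that wait? It could, but we would expect the same fragment with the mutant. Its absence there ties the cut to the 3C active site.

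We should also ask whether PABP is still a realistic substrate when it is cut. Each microlitre of protease stock supplies 1 μg, five times the mass of PABP, so our molecule meets excess enzyme for a long time, and some copies may partly unfold. However, the buffer is mild, the linker is naturally exposed, and a discrete, reproducible fragment fits cutting at a preferred site. These conditions limit what we can say about efficiency, but they don't undermine the test of direct cleavage.

So we can conclude that 3C cleaves recombinant duck PABP directly in vitro, that this requires its catalytic activity, and that no other duck or viral protein is needed. The exact site, and the rate and consequences of cleavage in infected cells, are separate questions.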